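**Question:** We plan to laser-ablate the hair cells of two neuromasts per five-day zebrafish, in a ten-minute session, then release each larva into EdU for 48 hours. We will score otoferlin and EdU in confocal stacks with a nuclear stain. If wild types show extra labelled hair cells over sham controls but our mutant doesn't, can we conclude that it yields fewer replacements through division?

**Best answer:** People will worry about mistaking labelled neighbours for hair cells, but your co-stained stacks handle that. Labelling after damage also raises the possibility of arriving when the evidence has gone, as when late samples understate a gene deletion in mouse testes because the affected cells have died.

That requires a substantial unobserved interval. Day-long gentamicin supplies one: EdU afterwards can miss the rise, probably because precursors have already copied their DNA, so it belongs in the drug bath, followed by a plain chase. Your larvae enter EdU minutes after the first cell dies, leaving no such gap. Keep your schedule, and read that result as fewer division-derived replacements present at 48 hours.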